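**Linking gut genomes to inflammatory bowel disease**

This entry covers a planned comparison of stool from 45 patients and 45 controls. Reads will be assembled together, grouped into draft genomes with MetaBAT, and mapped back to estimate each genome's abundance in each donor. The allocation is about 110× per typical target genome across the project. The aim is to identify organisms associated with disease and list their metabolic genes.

The allocation works out to only about 1.2× per donor. MetaBAT loses accuracy on simulated communities divided this finely, and faulty bins can attach a disease association to the wrong genes.

1. Retain all 90 donors, because the comparison needs replication. For a MetaBAT catalogue alone, we would start with 10–20 deeper libraries.
2. Tabulate raw reads per contig for each donor separately, because pooling hides the variation that distinguishes genomes.
3. Bin with MetaGen, choosing the bin count by BIC. Its multinomial mixture gains accuracy as a simulated budget is subdivided, probably through more recognizable abundance profiles.
4. Verify that choice, as laboratories' results disagree. Simulate realistic donors at 110× total over 5, 10, 20, 40, 80 and 90 samples with several seeds, comparing both tools' precision, recall and adjusted Rand index.
5. Screen bins for contamination, since strains and proportionally varying species can remain merged.
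6. Run association tests on the screened MetaGen bins, unless MetaBAT wins your simulation at 90 donors.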